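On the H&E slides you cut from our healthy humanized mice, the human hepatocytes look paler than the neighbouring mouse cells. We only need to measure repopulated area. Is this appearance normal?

Yes, this is normal. Human hepatocytes in mouse liver store more glycogen and often some fat, both of which leave clear spaces after routine processing. The fat accumulates partly because human cells respond poorly to mouse growth hormone.

You can use that contrast to measure repopulation:

1. Scan one whole section from each of three or four lobes, using the same lobes in every mouse, because engraftment is patchy.
2. Outline the pale human islands in QuPath or ImageJ, or train a pixel classifier and check its overlay by eye. A simple brightness threshold tends to confuse pale cytoplasm with vessel lumens.
3. Exclude large vessels, tears and folds, but count fat vacuoles within human cells as human area.
4. Divide the summed human area by the total parenchymal area for each mouse. Report this as percentage area, since differences in cell size mean it will not equal the percentage of cells.

H&E is usually sufficient when the islands are large and distinct. If the borders are unclear or the clusters are small, stain an adjacent section for a human-specific marker such as human CK18, or for FAH if the hosts are Fah knockouts, and measure the positive area instead.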